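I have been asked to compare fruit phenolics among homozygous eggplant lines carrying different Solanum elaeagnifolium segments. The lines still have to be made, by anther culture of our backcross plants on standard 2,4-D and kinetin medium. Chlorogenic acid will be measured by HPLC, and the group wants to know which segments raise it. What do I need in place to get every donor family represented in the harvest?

Each fruit sample traces back to an anther that yielded a plant, so induction shapes my panel. Some of these backcrosses produce only slow callus on standard medium, yet produce embryos within about a month on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Dropping them would needlessly lose their segments. I will share each bud's correctly staged anthers between both complete media, tally embryos and callus separately after one and two months, and give each family whichever yields more microspore-derived embryos.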